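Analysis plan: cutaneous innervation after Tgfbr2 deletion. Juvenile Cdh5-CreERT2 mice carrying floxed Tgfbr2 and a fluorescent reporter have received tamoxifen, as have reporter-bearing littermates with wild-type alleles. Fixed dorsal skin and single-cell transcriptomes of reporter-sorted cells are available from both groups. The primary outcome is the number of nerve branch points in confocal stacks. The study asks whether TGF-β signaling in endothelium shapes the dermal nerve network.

Interpretation. Any difference will be attributed to Cdh5-expressing cells. This comparison cannot isolate endothelium, because the driver also recombines the VE-cadherin-positive perineurium around nerve bundles, where receptor loss can itself affect branching.

Candidate cells. We will inspect individual optical sections for reporter-positive sheaths that lack CD31 and enclose neurofilament-positive axons, concentrating on thick bundles. Pecam1-negative cells expressing Krt19, Slc2a1, Itgb4 and Perp will be annotated as perineurial. We will assay Tgfbr2 expression and deletion in these and in any labeled Schwann or mural cells.

Deciding experiment. If perineurium expresses and loses Tgfbr2, we will add a Krt19-CreERT cohort, in which skin vessels remain unrecombined. Since labeling is sparse, a blinded observer will count branch points per reporter-positive nerve structure in mutants and controls. Hair cycle stages will be matched, and follicles, which this line also targets, will be examined.

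Decision rules. A reproduced phenotype will support perineurial involvement, while a null result will be inconclusive. An endothelial conclusion will require a driver shown to leave perineurium untouched. Tests will be two-sided, as evidence for perineurial control of branching is thin.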